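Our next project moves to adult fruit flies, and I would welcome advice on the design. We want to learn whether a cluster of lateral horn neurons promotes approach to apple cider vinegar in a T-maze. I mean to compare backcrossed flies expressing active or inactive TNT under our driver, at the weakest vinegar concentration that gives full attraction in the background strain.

Check your controls before settling on that concentration. In larvae offered 1% propionic acid, UAS-TNT controls on w1118 can be poorly attracted despite backcrossing. That need not carry over to adults and vinegar, but a similar weakness could pass for silencing in your two-group design.

1. Breed each TNT line without the driver, as well as your two planned genotypes, keeping one background.
2. Put the three controls and the background strain through the maze together, matched for age, sex and starvation. Score each run as (vinegar count − solvent count)/(vinegar count + solvent count).
3. Keep your concentration if they perform alike. If a control falls short, try stronger vinegar and adopt the lowest level that clearly attracts all three.
4. Test all four genotypes in shared sessions at that level, using ANOVA and post-hoc tests. Verify that a different driver with active TNT spares attraction.

Assign the cluster a role at that concentration only if silenced flies approach less than both the flies carrying undriven active TNT and those expressing inactive TNT.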